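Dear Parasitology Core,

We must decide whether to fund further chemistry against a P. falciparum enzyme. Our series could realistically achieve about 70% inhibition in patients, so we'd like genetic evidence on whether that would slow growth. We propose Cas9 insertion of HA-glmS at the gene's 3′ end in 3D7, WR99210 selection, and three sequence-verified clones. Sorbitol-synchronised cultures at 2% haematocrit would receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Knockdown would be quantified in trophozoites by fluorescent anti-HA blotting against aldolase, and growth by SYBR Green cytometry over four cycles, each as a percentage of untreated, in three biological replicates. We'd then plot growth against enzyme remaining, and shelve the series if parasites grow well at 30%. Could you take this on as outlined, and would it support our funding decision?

The funding rule depends on whether 30% on the blot means 30% of the enzyme in a normal parasite. Anti-HA detects only the tagged protein, so parental 3D7 gives no signal, and the scale is set entirely by the untreated edited clones.

Those clones need not have normal enzyme levels. Inserting HA-glmS changes the protein's C terminus and the transcript's 3′ end, and the ribozyme can cleave somewhat without added glucosamine. As a rough illustration, if editing halved expression, an apparent 30% would really be 15%, and a growth defect there could justify chemistry that cannot deliver enough inhibition. If editing doubled expression, the same point would be 60%, and healthy growth could shelve a useful series. All three clones would share the shift, and sequencing would not reveal it. Normal untreated growth would not exclude it either, because the enzyme may be present in excess.

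Other concerns are better covered. Glucosamine toxicity could mimic a knockdown phenotype, but treated 3D7 would show it. Mature red cells lack nuclei, so SYBR Green background is low, and four cycles should distinguish arrested parasites from multiplying ones. Sampling synchronised trophozoites limits stage effects on the aldolase ratio. Knockdown might not reach the required depth, but that would be evident from the plot. Depletion also only approximates chemical inhibition, which is acceptable for genetic evidence of this kind.

The work is worth taking on with one addition. Measure the enzyme in untreated clones against stage-matched 3D7 by a method independent of the tag, preferably targeted mass spectrometry of shared peptides, and use that ratio to rescale the curve to the parental level. The shelving rule then applies at a measured 30% of parental enzyme. A baseline shift is plausible rather than certain, but the present design could not detect one, and it could reverse the decision. Once calibrated, the curve should support that decision with reasonable confidence.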